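In a slowly relaxing organic crystal such as an aromatic amide solid solution, dry ball-milling with copper(II) chloride can cut the proton T1 from over 1000 s to about 1 s, with no structural change detectable by powder diffraction. Assuming that doping needs solvent or co-crystallization can therefore leave you with needlessly slow 13C CP-MAS experiments. The evidence is thin, and comes from benzamide:nicotinamide with the benzamide form III structure.

Well-dispersed paramagnetic centres speed proton relaxation, and spin diffusion spreads the effect through a solid. That is a likely explanation here, but milling alone may do much of the work by creating defects and mobile, disordered regions.

A workable recipe is to add 1.6 mol% anhydrous CuCl2 and mill without solvent at 30 Hz for 30 minutes. Measure T1, including long delays to reveal any slowly relaxing fraction, and set the recycle delay to 1.3 times T1. At 9.4 T, with a 4 mm probe spinning at 12 kHz, 36,200 scans can suffice to deconvolute two guest conformers, taking about 13 hours when T1 is 1 s. The treated portion is left contaminated with copper, and any cost in line broadening or lost signal isn't established.

Neither the size of the drop nor survival of the polymorph should be assumed in other solids. With enough nicotinamide present, form III is both the stable form and the one that grinding produces, whereas other forms, even stable ones, can convert on dry milling. Nicotinamide also has a pyridine nitrogen able to bind copper, which may strengthen the effect.

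With a similar solid, first mill two spare portions, one with copper and one without. Compare their T1 values and linewidths, and check both powder patterns against untreated material.

An unchanged pattern does not exclude a small amorphous fraction or modestly shifted conformer populations, so confirm populations independently if your conclusion depends on them.

Leave the sample untreated when T1 is already a few seconds, when a few scans give enough signal, as they can for 19F, or when you are measuring native relaxation, particle size or amorphous content. Otherwise, let the trial decide. If the pattern changes or new NMR peaks appear, try gentler milling or measure untreated material. If both portions still relax slowly, try another loading or dopant, or accept long delays. If milling alone shortens T1 enough, omit the copper. If only the doped portion relaxes quickly, and it keeps its structure and resolution, use the recipe.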